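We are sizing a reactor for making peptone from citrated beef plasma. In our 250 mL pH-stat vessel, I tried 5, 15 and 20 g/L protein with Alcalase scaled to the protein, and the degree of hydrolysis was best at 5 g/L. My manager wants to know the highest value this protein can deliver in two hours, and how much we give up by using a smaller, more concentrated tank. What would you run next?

Run dialysed plasma next. Your 5 g/L result may itself be a third too low, because dialysable components suppress measured hydrolysis even at that dilution.

Use a 14 kDa membrane and cold distilled water, refreshed until it reads steadily near 1 µS/cm. Reassay the retained protein, then recalculate your three loadings and enzyme additions. Digest untreated plasma alongside, as your supply may behave differently. Hydrolysis will probably rise throughout, and the concentration penalty may disappear. Size the tank from the dialysed results only if the plant will also desalt.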